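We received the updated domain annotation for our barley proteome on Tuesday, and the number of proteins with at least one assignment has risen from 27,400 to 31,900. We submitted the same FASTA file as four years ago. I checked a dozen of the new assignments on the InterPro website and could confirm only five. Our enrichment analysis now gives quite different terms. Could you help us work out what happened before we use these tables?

I suspect the new run used a looser threshold. Database growth adds assignments, but a 16% rise with only five of twelve confirmed suggests weak matches are getting through. Hold off using the tables, and request both runs' commands, database versions and raw output. Then check these causes in order:

1. The filtering changed, for example from Pfam's curated thresholds to an E-value cutoff. Compare the seven unconfirmed hits' bit scores with their families' gathering thresholds. This is the quickest test, and if they fall below, rerun with --cut_ga.
2. More sources were counted. Tabulate the newly annotated proteins by source, exclude disorder and coiled-coil predictions, and assess separately any methods that InterPro does not use.
3. The databases gained or revised families. These hits should pass curated thresholds and generally appear on InterPro, so keep them. Check by pasting your actual sequences, since stored barley entries may use different gene models.

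If the records are unavailable, run current InterProScan on your FASTA with --goterms and use that.

Then repeat the enrichment with the gene list and background drawn from the same annotation, restricting the background to genes you could have detected. Use one GO release and mapping when comparing old and new assignments, because four years of GO changes can shift terms by themselves.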